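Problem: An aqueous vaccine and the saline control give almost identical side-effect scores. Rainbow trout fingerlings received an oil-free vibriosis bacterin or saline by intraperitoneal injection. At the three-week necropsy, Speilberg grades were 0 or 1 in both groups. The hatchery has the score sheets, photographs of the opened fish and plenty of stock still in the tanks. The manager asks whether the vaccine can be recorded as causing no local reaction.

Scores like these arise whenever fish have few adhesions, whatever else has happened in the abdomen. The Speilberg scale was built for salmon and brings in pigmentation only at grades 5–6. Trout form pigment without adhesions, and plain bacterin may mark something like half of them early on. That estimate rests on little evidence, so check your own photographs. For now, record only that adhesions were absent or minimal at three weeks, and that pigment, fluid and microscopic lesions were not separately assessed.

To complete the assessment, proceed as follows.

1. Sample promptly and again at about ten weeks, assuming 15 °C. Include uninjected fish as well as saline controls, since injection alone can produce pigment. Any adjuvant test also needs antigen-only and oil-adjuvanted groups.

2. Note distension in the intact fish. Cut along the belly, sparing the injection site, and enter fluid and vaccine residue as different findings.

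3. Most importantly, give pigmentation and adhesions their own grades alongside Speilberg: 0 for none, 1 for single, 2 for moderate and 3 for extensive. Pigment usually lies in the fat below the needle's entry point.

4. Fix that site with its fat, plus anterior kidney, spleen, liver and heart, regardless of appearance. Request hematoxylin and eosin for inflammation and necrosis, and martius scarlet blue for fibrin, which stains red. Intravascular fibrin suggests thrombosis, although a vaccine cause remains unproven.

5. Read the slides against controls from the same date. Fibrin, melanomacrophages, Mott cells and liver vacuolation occur without vaccination, so consider when, where and how often they appear.

6. Run Kruskal–Wallis and Dunn's tests between groups for each score within each sampling. Give affected/examined counts throughout.

7. Compare condition factor, K = 100 × weight (g) / fork length (cm)³, with the fluid records, as fluid can inflate it.

Report small pigment spots without assuming harm, because their welfare cost is unmeasured.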